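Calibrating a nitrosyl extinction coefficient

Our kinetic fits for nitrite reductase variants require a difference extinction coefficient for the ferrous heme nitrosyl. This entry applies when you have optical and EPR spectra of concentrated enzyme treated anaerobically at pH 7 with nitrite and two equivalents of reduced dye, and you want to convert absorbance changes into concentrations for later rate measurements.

1. Prepare fresh enzyme mixture and reduce for 30 minutes. Dividing by total protein now could underestimate the coefficient two- to threefold, because NO dissociates and reductant runs short.
2. Add 30 equivalents of DEANO from alkaline stock. The NO it releases drives rebinding toward full occupancy.
3. Leave capped for another 60 minutes, or until the heme absorbance stabilizes. Variants convert slowly, probably because their unfavorable reduction depends on proximal ligand loss.
4. Record absorbance, subtract reagent contributions, and freeze anaerobically. Divide the change by path length and EPR spin concentration, since complete occupancy isn't assured.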